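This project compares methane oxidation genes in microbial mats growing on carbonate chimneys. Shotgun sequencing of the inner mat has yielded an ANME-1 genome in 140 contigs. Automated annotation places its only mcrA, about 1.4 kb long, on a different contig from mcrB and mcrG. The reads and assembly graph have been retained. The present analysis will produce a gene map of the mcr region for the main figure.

The mcrA is about 300 bp short of full length. In ANME-1, that fits a truncated second copy, whose operon counterpart may have been cut by assembly and left unannotated. A map drawn from gene calls could therefore omit a locus.

We will record each mcr gene's distance from its contig ends and examine the short gene for flanking XerC/XerD-type integrases. Our primary test will be a six-frame search of the raw sequence between mcrG and the contig end against full-length ANME-1 McrA, with nucleotide alignment for tiny remnants.

Both sequences will be aligned to an intact reference to distinguish complementary pieces from repeated positions in different surroundings. Junction reads, graph connections, depth and taxonomic assignment will serve as checks.

An integrase-flanked gene plus a terminal fragment will be drawn as a probable interrupted mcrBGA operon and a separate truncated mcrA. Complementary pieces at contig ends will be drawn as one possibly split gene, and insufficient sequence as unresolved. Because existing evidence is confined to metagenome-assembled genomes, confirmation will require long reads or PCR.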